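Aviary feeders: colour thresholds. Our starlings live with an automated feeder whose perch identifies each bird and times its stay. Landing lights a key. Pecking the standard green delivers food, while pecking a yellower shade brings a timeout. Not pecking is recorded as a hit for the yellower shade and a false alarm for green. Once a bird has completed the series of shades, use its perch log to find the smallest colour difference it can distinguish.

1. Make histograms of perch times on green trials, with and without pecks. Birds may touch down without meaning to feed. Treating those landings as refusals pushes both hit and false-alarm rates towards one, making colour vision look worse than it is.
2. Set a cutoff just past the spike of momentary, almost entirely peckless landings, before scoring anything. Use this feeder's records, because timing varies between setups. If no spike stands out, do not filter.
3. Discard every landing below it, whatever the colour or response, because unequal rules would themselves create a difference. Retain longer stays without pecks.
4. For each bird and shade, calculate hit rate H and false-alarm rate F from the same days as (peckless landings + 0.5)/(landings + 1), which prevents infinite scores. The threshold is where d′ = z(H) − z(F) crosses 1, with z the inverse normal cumulative distribution.
5. Present thresholds with and without the discarded landings, plus the fraction lost per colour. A bird may see yellow and leave immediately, so filtering can remove real discrimination too.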